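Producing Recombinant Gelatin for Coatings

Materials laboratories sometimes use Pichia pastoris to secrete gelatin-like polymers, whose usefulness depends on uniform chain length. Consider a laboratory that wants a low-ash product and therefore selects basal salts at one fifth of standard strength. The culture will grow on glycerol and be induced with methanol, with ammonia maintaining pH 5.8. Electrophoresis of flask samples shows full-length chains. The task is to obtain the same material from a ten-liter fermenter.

Dissolve 50 g of ammonium chloride in the ten liters of medium before adjusting the pH or inoculating. This dose, 5 g/L, is advisable even though ammonia will be pumped in throughout the run.

The reason is that basal medium acquires its ammonium when its phosphoric acid is neutralized. A fivefold dilution removes about four fifths of that store, and pH regulation does not ensure that the remainder lasts. Unsupplemented cultures can switch abruptly from accumulating protein to digesting all of it. Daily electrophoresis may reveal the change only after the batch is lost.

During the pilot, follow ammonium and chain length at intervals of a few hours, beginning with the glycerol feed. Replenish ammonium before it runs out, and harvest when full-length polymer is most abundant. Meet the ash specification afterward by diafiltration.

Protease release by starving cells is a reasonable but unconfirmed explanation, and the benefit may differ for gelatin. A parallel culture can establish whether less supplement will do. Denser or longer cultures may need more, along with extra phosphate, potassium and magnesium.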